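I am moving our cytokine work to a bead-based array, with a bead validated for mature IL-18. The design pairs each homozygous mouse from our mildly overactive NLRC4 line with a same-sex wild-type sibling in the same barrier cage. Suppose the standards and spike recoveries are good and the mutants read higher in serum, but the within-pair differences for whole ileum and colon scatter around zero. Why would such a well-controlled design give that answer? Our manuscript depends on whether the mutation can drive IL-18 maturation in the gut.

Plan to compare both genotypes germ-free, alongside colonized groups, because that changes something neither pairing nor a new instrument touches. Normal intestinal IL-18 depends on the microbiota. Sharing a cage gives two mice a similar background, but both still have it.

The pattern you describe is known in homozygous NLRC4 V341A mice. Their colonized whole gut can look like that of wild types, whereas without microbes wild-type IL-18 nearly disappears and a mutant excess shows. The reason for the similarity under colonization is not established. The microbial contribution could obscure the mutant one, or colonized intestine could settle at the same level in either genotype. With your allele and microbiota, the pattern needs testing.

1. Before spending money, blot whole gut and isolated colonic epithelium from your present mice for precursor and mature IL-18. You may see only precursor in the epithelium. If the differences stay confined to serum or precursor, go ahead.
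2. Ask a gnotobiotic unit to place heterozygous embryos in germ-free foster mothers and intercross the resulting mice in positive-pressure isolators. Budget months for this.
3. Assemble homozygous and wild-type littermates of matching age and sex in the isolators, and do the same in the barrier room.
4. Run weighed samples of whole ileum and colon on your array, and express mature IL-18 per milligram of tissue. Verify the cleaved form by blot, giving each mouse its own lane.
5. Calculate mutant minus wild type separately for each housing.

An excess in the isolators would show that the mutation can raise mature intestinal IL-18 without microbes. It would not show that your barrier mice have a concealed excess. A flat result there would leave open whether your allele needs microbial priming or ligands. Until you have that comparison, describe the gut result as no detectable effect under barrier housing.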